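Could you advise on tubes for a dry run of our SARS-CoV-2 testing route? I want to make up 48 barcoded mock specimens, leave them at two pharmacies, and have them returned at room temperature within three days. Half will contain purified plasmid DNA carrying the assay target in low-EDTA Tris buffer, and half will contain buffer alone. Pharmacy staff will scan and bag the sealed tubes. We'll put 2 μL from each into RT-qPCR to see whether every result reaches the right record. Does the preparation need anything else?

Your preparation is fine as it stands.

The collection liquid deserves more thought when tubes will receive nasal material, which brings RNases and possibly infectious virus along with the RNA you want to measure. For that work, the default is to prefill with 0.4 mg/mL proteinase K in water, process within three days, and heat under containment before opening. The dilute enzyme stays active for over two weeks at room temperature, and SARS-CoV-2 RNA in spiked nasal fluid keeps for three days in proteinase K water.

Your tubes, however, hold purified DNA in clean buffer, and nobody will put a swab in them. There is no RNA to preserve, no nasal protein to digest and no virus to inactivate. Plasmid DNA easily lasts three days in that buffer, which is also compatible with PCR at your loading volume.

Make up the 24 positives and 24 blanks, record their barcodes and send them out. When they return, run 2 μL of each as planned and match the reported calls against your list.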